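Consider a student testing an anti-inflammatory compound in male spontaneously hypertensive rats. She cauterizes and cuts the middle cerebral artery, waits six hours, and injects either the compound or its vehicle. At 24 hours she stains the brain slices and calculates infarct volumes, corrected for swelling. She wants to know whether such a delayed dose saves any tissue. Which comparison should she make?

Six hours should catch your attention when blood flow returns at that time. In this strain, reopening so late can give 24-hour infarcts about half again as large as permanent occlusion, even though earlier reopening merely matches it. Laboratories disagree on this, so check it in a pilot whenever you reopen late. But her arteries were cut. Only the injection is delayed, and both groups remain occluded throughout. She should compare compound with vehicle as usual and report the difference in mean volume with its confidence interval.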